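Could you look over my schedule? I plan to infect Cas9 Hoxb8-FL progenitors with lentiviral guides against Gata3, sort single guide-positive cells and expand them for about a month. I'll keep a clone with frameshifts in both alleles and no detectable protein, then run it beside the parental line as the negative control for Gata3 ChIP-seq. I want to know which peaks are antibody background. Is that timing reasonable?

Yes. Waiting is a risk when you look for expression changes in a dividing pool of edited cells. In Hoxb8-FL pools, the Gata3 signature can be clear on days 3–5 and gone from day 7, although labs' results vary, so that kind of experiment calls for comparing early and late samples.

Your control is a verified null clone, and its job is simply to lack the protein. Take the month to expand it, reconfirm that Gata3 is absent, and process both lines together. Treat peaks that persist in the clone as background.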